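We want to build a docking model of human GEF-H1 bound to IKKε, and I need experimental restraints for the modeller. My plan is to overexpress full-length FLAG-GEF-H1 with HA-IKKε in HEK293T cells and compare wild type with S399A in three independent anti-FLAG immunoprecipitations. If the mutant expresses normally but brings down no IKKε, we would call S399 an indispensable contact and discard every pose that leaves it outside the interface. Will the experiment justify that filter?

No. Expect S399A to lose detectable IKKε binding, but in this system it does so at least partly because phosphorylation rises at the distant inhibitory site S886. Adding S886A brings binding back, so S399 is not essential. Replicates would repeat the same misleading loss, and your filter could discard the correct pose.

Use this plan instead.

1. Prepare wild type, S399A, S886A and S399A/S886A in the same FLAG vector.
2. Express each with HA-IKKε in one experiment, including a control without bait. Lyse with phosphatase inhibitors, save inputs and precipitate all samples in parallel.
3. Blot the precipitates for FLAG, HA and phosphorylated S886, using a site-specific antibody. The two constructs carrying S886A show that antibody's background.
4. Divide the IKKε and phospho-S886 signals by precipitated GEF-H1, using unsaturated exposures in each repeat.
5. Compare each single mutant with wild type, looking at both binding and phosphorylation.
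6. Compare the double with S886A. This comparison matters most, because S886A increases binding even when S399 is intact. A double that matches wild type could still have a weakened contact or altered fold.

If phosphorylation rises in S399A and the double binds as well as S886A, the loss points to regulation. If the double binds less well than S886A, S399 is not essential but may contribute. If binding returns without a rise in phosphorylation in your S399A samples, suspect compensation for a separate defect.

Put any other candidate residue through the same comparison. Where binding fails to return, a lost contact, misfolding and another regulatory site all remain possible, so seek direct structural evidence before forcing that residue into the interface.

Tell your modeller to drop the mandatory S399 restraint and keep poses both with and without that residue at the interface.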